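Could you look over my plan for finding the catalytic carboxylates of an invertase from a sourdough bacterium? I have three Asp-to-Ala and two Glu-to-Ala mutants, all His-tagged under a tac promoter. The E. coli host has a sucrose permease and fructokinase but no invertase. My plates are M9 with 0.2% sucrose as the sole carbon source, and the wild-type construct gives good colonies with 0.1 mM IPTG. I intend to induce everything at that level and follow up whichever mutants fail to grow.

Your plan is sound, so keep the IPTG. Induction spoils a complementation test when cells need only traces of the product, as with biotin. An abundant but badly damaged enzyme can then meet the demand, and mutants must be scored at the lowest expression that supports the wild type. Your cells, however, get all their carbon and energy from sucrose. That takes a large, continuous flux through the invertase, which a sliver of residual activity will not deliver.

1. Pour your M9 sucrose plates with antibiotic and 0.1 mM IPTG. Filter-sterilize the sucrose to avoid hydrolysis, and leave out Casamino acids, which would supply another source of carbon.
2. Pour matching plates with 0.2% glycerol in place of sucrose, keeping the IPTG. These show whether each strain is viable while making its protein.
3. Wash the five mutants, the wild type and an empty-vector strain in M9 salts to remove leftover nutrients. Streak them for single colonies on both media.
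4. Incubate the plates together, and score when the wild type has formed good colonies on sucrose and the empty vector has not.
5. Treat a mutant that grows on glycerol but fails on sucrose as a catalytic candidate. One that grows like the wild type probably retains its essential catalytic groups. Failure on both media points to toxicity or a strain problem.
6. Blot the soluble fractions for the His tag, because a missing or aggregated protein also prevents growth.
7. Purify the candidates, check their folding, and measure glucose release beside the wild type at several enzyme concentrations.

A folded mutant that fails on sucrose and has very little activity in the tube gives you good evidence for a residue needed in catalysis. Use an alignment with characterized invertases to propose its particular role.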